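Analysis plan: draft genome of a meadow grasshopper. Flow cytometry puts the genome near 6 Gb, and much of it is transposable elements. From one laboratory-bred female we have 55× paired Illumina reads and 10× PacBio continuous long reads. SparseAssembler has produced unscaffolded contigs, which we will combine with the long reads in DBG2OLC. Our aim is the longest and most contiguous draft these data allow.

Before the hybrid step, we will plot each contig's depth against its length and locate the single-copy band where long contigs cluster. We will retain only contigs above 300 bp within that band, initially 0.5 to 1.5 times its central depth. DBG2OLC overlaps long reads through shared contigs, so supplying everything lets collapsed repeats connect unrelated reads, while shallow and tiny contigs add noise. Losing most contigs and around 40% of their bases is acceptable, because the long reads still carry that sequence. Length and N50 can both rise. As evidence is limited, we will compare both against an otherwise identical unfiltered run.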